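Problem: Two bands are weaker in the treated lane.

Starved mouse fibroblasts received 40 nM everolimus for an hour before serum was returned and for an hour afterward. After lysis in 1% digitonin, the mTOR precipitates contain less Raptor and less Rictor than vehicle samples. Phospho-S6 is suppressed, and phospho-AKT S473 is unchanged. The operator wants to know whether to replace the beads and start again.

Normalize both partners to precipitated mTOR before discarding anything, then divide each treated ratio by its vehicle counterpart. Values below 1 for both are expected here. Everolimus can spare mTORC2 signaling while reducing the Rictor that stays bound through extraction, so normal phospho-AKT gives no reason to blame the beads.

Confirm the decline across about four matched biological replicates and by reciprocal IP. Record it as reduced recoverable association, which leaves open whether complexes separated inside cells. Evidence beyond these conditions is limited, so retest if you change cells or detergent.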